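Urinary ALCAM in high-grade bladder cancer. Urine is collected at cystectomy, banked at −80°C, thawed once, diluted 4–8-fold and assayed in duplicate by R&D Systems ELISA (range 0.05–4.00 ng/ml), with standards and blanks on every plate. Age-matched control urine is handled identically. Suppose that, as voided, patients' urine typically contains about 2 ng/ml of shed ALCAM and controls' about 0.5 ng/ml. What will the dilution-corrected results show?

I'll start with what reaches the wells. Patient urine diluted 4–8-fold gives 0.25–0.5 ng/ml, and control urine gives about 0.06–0.125 ng/ml. Both are in range, although below-average controls could fall under the lowest standard at eightfold, so I'd favor fourfold for them.

The urines have been frozen, whereas the working standards are freshly prepared. Could that lose ALCAM? Frozen urine can shift in pH and form sediment that traps protein, and identical handling wouldn't guarantee equal losses, because patient urine may contain more blood and protein. But erasing the difference would require patients to lose three quarters of their ALCAM while controls lost none. Shed ALCAM is a soluble, glycosylated, disulfide-stabilized ectodomain, and one thaw from −80°C is mild treatment. With samples fully thawed and mixed, I'd expect small losses.

The standards also lack urine's salts, urea and variable acidity, and any effect of those on antibody binding wouldn't be removed by subtracting blanks. However, each diluted sample is already 75–88% assay diluent, which should leave a modest bias at most, far short of a fourfold effect. Spike recovery and agreement between dilutions in both groups would confirm that.

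I expect the dilution-corrected results to be close to the voided values: about 2 ng/ml in patients and 0.5 ng/ml in controls, a roughly fourfold difference, with somewhat poorer relative precision in the controls.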